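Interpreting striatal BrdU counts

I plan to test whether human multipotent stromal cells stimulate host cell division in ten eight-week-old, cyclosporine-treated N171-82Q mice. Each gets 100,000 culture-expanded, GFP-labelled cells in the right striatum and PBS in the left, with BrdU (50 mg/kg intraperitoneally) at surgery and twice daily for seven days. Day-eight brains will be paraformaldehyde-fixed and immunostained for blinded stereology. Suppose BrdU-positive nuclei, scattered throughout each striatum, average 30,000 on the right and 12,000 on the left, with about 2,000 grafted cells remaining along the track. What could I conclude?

I start with what BrdU counting ordinarily relies on. In an animal's own tissue, every labelled nucleus belongs to that animal, and strong labelling reflects genome replication. A grafted, diseased striatum could depart from both assumptions.

The human cells could incorporate BrdU, so could they explain the difference? The excess is 18,000 nuclei, and only about 2,000 grafted cells remain. Even if all were labelled, I would still have 28,000 against 12,000. GFP loss could hide some survivors, but I would need about nine times as many as were detected, all labelled and dispersed through the striatum while the visible ones stayed on the track. That seems very unlikely.

Could DNA repair in stressed Huntington's model neurons supply the label? Repair incorporates far less BrdU than replication does, and both hemispheres share the genotype, so I would not expect it to add thousands of clearly stained nuclei on one side.

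I also wonder what the host is responding to. PBS controls for the needle injury, but about 98% of the graft has disappeared, and cyclosporine does not abolish the innate response to debris. Dividing microglia and astrocytes, along with some recruited cells labelled elsewhere, could contribute appreciably. I would expect them to concentrate near the track, though they need not be confined there. They are still host cells, so this limits what I can say about cell type and mechanism.

I would conclude that grafting increased newly divided host cells about 2.3- to 2.5-fold relative to PBS, an excess of 16,000 to 18,000 accumulated over the week. The grafted cells themselves cannot account for it. Calling this neurogenesis would require lineage markers, and attributing it specifically to living stromal cells would require a killed-cell or other cell control.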